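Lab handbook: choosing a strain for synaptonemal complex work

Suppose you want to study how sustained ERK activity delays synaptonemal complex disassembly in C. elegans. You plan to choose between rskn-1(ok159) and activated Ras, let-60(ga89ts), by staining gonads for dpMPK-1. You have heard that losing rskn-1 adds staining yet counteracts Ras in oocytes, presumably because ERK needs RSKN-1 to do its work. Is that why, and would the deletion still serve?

Extra dpMPK-1 can appear without extra pathway output. Loss of rskn-1 adds loop signal, yet suppresses small Ras oocytes at 25 °C and enlarges weak mpk-1 oocytes at 20 °C. Your explanation is plausible but unconfirmed: RSKN-1 may help deliver ERK's effect on oocytes while also damping its phosphorylation. A separate route to oocyte growth would fit too.

1. Score early pachytene, midpachytene, loop and proximal oocytes separately, since a total hides where the signal lies.
2. Score disassembly itself. It is normal in rskn-1 mutants despite their loop staining, whereas activated Ras disturbs it.
3. Cross any new candidate into both let-60(ga89ts) and mpk-1(ga111ts), since the oocyte interactions need not carry over to chromosomes. Where the crosses contradict staining, follow the crosses for disassembly.
4. Compare doubles with singles at 20 °C and after 24 hours at 25 °C from mid-L4, because one temperature can miss an interaction.
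5. Check HTP-1 S325 phosphorylation before claiming sustained kinase activity, as this reports on a substrate.

For this project, choose let-60(ga89ts) at 25 °C.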